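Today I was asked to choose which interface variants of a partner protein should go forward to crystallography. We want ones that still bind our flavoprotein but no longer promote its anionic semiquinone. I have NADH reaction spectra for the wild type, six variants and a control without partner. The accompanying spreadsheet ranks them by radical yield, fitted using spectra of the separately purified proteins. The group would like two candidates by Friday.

The shortlist depends on whether that column really measures yield. A bound partner can make more semiquinone while making each molecule absorb less, and an interface mutation could change either property. A variant that merely dims the radical more strongly would look like the inactive binder we want. I cannot borrow one correction from the wild type, either.

For each partner, I need an anaerobic mixture with semiquinone made beforehand using dithionite, at reaction concentrations and with no additional reductant. Subtracting the dilution-corrected component spectra will reveal any optical change. I must also exclude partner reduction and confirm by electron paramagnetic resonance (EPR) that no radical disappeared. There is too little precedent to predict the size or sign.

Most of my effort should go into rebuilding the ranking. I will freeze all eight reactions at matched endpoints, along with resting protein, and calibrate their EPR double integrals against spin standards at the same nonsaturating settings. Binders whose counts approach the control without partner go forward. Until then, any choice I give on Friday is provisional.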